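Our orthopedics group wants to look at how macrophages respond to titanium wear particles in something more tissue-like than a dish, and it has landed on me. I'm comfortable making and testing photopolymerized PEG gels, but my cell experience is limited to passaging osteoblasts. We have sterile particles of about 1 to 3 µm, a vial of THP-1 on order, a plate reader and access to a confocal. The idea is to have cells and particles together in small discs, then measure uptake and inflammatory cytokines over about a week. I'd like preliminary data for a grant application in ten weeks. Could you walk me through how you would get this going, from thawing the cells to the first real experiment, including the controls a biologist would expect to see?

I'd encapsulate the cells as monocytes with the particles, then differentiate them in the gel, aiming for a pilot in week five. THP-1 differentiated in flasks can survive photoencapsulation poorly, though this varies between labs, so check both orders by live/dead staining. Macrophages barely migrate in PEG, so let the flask group ingest particles overnight before casting, and compare uptake too.

Spend weeks one to three expanding THP-1 in RPMI with 10% FBS (20% after thawing). They grow in suspension and recover slowly. Keep them at 0.2 to 0.8 million/mL, test for mycoplasma and freeze backups. Meanwhile, test the particles for endotoxin, which survives sterilization and mimics a particle response.

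In week four, cast 30 µL discs at 5 million cells/mL in soft, MMP-degradable PEG with 2 mM RGD and 0.05% LAP. Differentiate with 200 nM PMA for 72 hours, wash twice and rest for 24. Confirm by CD11b and CD68 staining against gels without PMA. Give the flask group the same treatment before lifting with Accutase. Pilot 10, 30 and 100 particles per cell, aiming for 80% viability.

Include cells alone, particles alone, an LPS positive control (100 ng/mL) and matched monolayers. Also test three hours of LPS priming (10 ng/mL) with and without particles, since clean titanium may elicit little IL-1β alone.

Collect medium on days 1, 3 and 7 after the rest for TNF and IL-1β ELISAs. Measure uptake using confocal reflectance with phalloidin, with cytochalasin D during particle exposure as the negative control. Use weeks six to nine for three independent runs of four discs per condition.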